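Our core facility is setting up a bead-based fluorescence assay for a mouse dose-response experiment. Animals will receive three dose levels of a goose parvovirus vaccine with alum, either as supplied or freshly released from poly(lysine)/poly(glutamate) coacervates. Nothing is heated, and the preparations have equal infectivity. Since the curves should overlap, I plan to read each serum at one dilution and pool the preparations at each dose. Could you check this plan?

Keep the preparations separate, and expect the released vaccine to give less IgG. Its polypeptides are injected too, and probably interfere instead of adding adjuvant activity. They might conceal epitopes or displace antigen from alum without affecting infectivity. Pooling would bury that difference, and saturated beads could hide it at a single dilution.

First, pilot one dose with matched capsid and alum amounts. Alongside your two preparations, include supplied vaccine in release solution, the same with polypeptides, and polypeptides without vaccine. This helps distinguish the vehicle's contribution from the polymers'.

Next, read serial serum dilutions on beads bearing intact capsids, starting concentrated enough to capture weak responders. At each dose, divide the released group's geometric mean titer by the supplied group's. Accept preservation only when the lower confidence bound exceeds a margin fixed beforehand.

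If there is a gap, compare antibody binding in solution and adsorption to alum, using an alum-free blank for sedimenting droplets. The evidence base is small, so your own curves must establish how large the gap is.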